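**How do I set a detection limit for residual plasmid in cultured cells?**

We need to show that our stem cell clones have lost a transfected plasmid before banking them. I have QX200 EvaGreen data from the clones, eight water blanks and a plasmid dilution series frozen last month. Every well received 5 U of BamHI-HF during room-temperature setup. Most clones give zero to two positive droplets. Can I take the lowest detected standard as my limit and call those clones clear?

**Best answer**

First verify on a gel that BamHI-HF cuts in your supermix at your setup temperature. In QX200 EvaGreen mix it may do very little without warming to 37 °C. Plasmid that stays supercoiled can amplify weakly and miss the threshold, which would compromise both your standards and your negative calls. This is known from just one laboratory and formulation, which is another reason to look for yourself.

1. Make sure the enzyme linearizes the plasmid without cutting the target or reference amplicon.
2. Mix 5.5 U of enzyme and about 140 ng of DNA in 22 µL of 1× supermix. Test plasmid and cellular DNA separately.
3. Incubate matching tubes for 15 minutes on the bench and at 37 °C. For each DNA, include an uncut control and a digest in the manufacturer's enzyme buffer.
4. Run an agarose gel. Look for the fast supercoiled band to shift to full linear length and for cellular DNA to smear.
5. Use whichever condition resembles the digested controls, before droplet generation. If none does, swap enzymes or digest separately and dilute in.
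6. Confirm that warming does not raise blank counts. If you also count integrated copies, check against predigested DNA, as smearing does not guarantee separated repeats.

Next, replace last month's standards. Dilute plasmid frozen in ordinary tubes can lose much of its measurable content within weeks, and better digestion will not restore it. Requantify the stock fluorometrically and use new dilutions within four days.

Now establish the limit under the corrected conditions. Run about 60 blanks containing plasmid-free cellular DNA and order the results from lowest to highest. The limit of blank lies at rank 0.95n + 0.5, so for n = 60, average the 57th and 58th values. Your detection limit is approximately that number plus 1.65 times the pooled standard deviation of low-level replicates. Recheck it for each supermix lot, and rerun the clones before banking them.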